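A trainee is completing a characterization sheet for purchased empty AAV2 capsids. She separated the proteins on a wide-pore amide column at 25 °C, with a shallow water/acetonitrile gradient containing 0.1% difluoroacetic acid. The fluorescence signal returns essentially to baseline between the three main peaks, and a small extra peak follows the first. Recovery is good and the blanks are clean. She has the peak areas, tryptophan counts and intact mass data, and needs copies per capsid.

**Question 1. Is there a reason to repeat the separation before using these areas?**

No. The familiar difficulty with this analysis arises on a hot amide column. Around 60 °C, weaker retention makes VP1 overlap VP2, and misassigned signal can cut their apparent ratio roughly in half. Her column was at 25 °C, and the signal reaches baseline between the peaks. The overlap that causes the error is absent, and her recovery and blanks raise no other concern. She should integrate as usual.

**Question 2. How does she get from the trace to copy numbers?**

She first labels the main peaks VP3, VP1 and VP2, in order of elution. She integrates the small peak between VP3 and VP1 on its own and records it as probable modified VP3, keeping it out of the VP1 area.

Next she divides each area, A, by that protein's tryptophan count, W, and scales the results to a 60-subunit shell:

Copies of protein i = 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ).

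VP1 has more tryptophans than VP2 and so gives more fluorescence per molecule. She should expect the corrected VP1:VP2 ratio to be about 20% below the raw area ratio.

**Question 3. How should she check and report the answer?**

She deconvolutes the intact mass data, adds the extracted ion areas for all proteoforms of each protein, and normalizes the totals to 60 for comparison. Exact agreement is unnecessary, because the tryptophan correction is approximate and neither detector establishes absolute composition.

Her sheet should list separate estimates for VP1, VP2 and VP3, along with the column temperature and the correction used. Pooling VP1 with VP2 is a fallback for unresolved peaks that lack an independent check, so she has no need of it.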